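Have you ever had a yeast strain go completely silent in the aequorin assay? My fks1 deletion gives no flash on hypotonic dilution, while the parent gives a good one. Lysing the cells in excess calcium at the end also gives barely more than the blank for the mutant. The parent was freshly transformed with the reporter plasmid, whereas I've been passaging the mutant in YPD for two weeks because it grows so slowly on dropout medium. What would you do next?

I'd retransform the mutant, because it has very likely lost the reporter plasmid during two weeks without selection. The lysis result is the giveaway: excess calcium should discharge any functional aequorin regardless of signalling, so these runs can't tell you whether fks1 affects the response.

To confirm, plate equal dilutions of the current culture on YPD and dropout medium. Far fewer colonies on dropout means plasmid loss, provided you allow extra days for slow growth.

Go back to your frozen stock for the transformation, since passaging a slow grower also favours suppressors. Transform the parent alongside, test three independent colonies of each, and freeze them straight away. Maintain selection, and handle the slow growth by starting earlier with a larger inoculum. If that is still impractical, grow selectively and give both strains just one or two doublings in YPD before the assay. An integrated reporter is the better long-term solution.

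Load matched cell numbers with the same coelenterazine batch and check the total discharge before running a full experiment. If it remains low under selection, check lysis under the microscope and blot for apoaequorin to separate poor expression from poor reconstitution. Wash gently, too, as the weakened wall makes premature lysis more likely.

Once the totals are well above blank, normalise each response to its remaining aequorin (L/Lmax) before comparing strains.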